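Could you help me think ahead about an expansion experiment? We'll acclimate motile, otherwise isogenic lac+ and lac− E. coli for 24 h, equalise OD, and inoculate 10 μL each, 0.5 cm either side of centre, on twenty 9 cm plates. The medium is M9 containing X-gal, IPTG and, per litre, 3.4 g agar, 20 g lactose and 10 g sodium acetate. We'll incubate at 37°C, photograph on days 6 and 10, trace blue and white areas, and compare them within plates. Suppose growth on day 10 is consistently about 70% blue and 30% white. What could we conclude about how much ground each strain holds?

Let's follow a cell from each drop. Both land in agar soft enough to swim through, adjust to the medium, and start dividing and spreading. The lac+ cell can use abundant lactose, while the lac− cell relies mainly on acetate and grows more slowly. Heading inward, each soon meets ground already populated by the other strain. Heading outward, its descendants find fresh medium, so we expect most territory to go to whichever strain arrives first.

Could the colour travel without the cells? Our induced lac+ cell cleaves X-gal, releasing an indoxyl that oxidises and dimerises into an insoluble pigment. Some intermediate, or enzyme from dead cells, can escape, but most pigment settles nearby, giving a fringe of roughly a millimetre or a few. A full plate covers about 64 cm², so turning 50:50 into 70:30 would mean miscolouring about 13 cm². That is a strip roughly 1.4 cm wide across the whole plate, far more than the likely fringe.

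Could our lac− cell be hidden inside the blue? It could, particularly near the inocula and where the fronts meet. But to share much of the blue territory, it would have to keep pace with lac+ cells that started closer and have better food, or invade their established growth. Some mixing is likely, but probably too little to erase this difference. Streaking a few plugs from either side of the boundary onto X-gal plates would measure it if we needed a precise border.

We can therefore conclude that lac+ holds more ground on day 10, roughly 70% of the colonised area against 30%, with some uncertainty at the boundary. That describes territory on this medium, which need not match cell numbers. The day 6 photographs will show whether the split had already settled or was still shifting.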